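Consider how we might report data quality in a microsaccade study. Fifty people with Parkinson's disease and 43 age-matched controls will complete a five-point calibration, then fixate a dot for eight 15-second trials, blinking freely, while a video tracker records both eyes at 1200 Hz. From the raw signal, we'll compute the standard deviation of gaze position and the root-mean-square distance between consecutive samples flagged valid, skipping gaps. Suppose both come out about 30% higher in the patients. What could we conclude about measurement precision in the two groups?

A video tracker estimates gaze from the pupil's outline, so a lid partly covering the pupil shifts the estimate, often while samples are still flagged valid. Skipping gaps leaves these blink edges in our data. Because both measures square deviations, a few large errors can dominate. As a rough illustration, against 0.02° sample-to-sample noise, 0.5° jumps in just one sample in a thousand would raise the root-mean-square by nearly 30%.

We cannot assume that this affects both groups equally. People with Parkinson's disease usually blink less, which would reduce the artefact, but slower or incomplete blinks could increase it. Real fixational movements and head tremor also contribute, especially to the standard deviation.

We could therefore conclude that the patients' raw signal is more variable, but not that the tracker measures them less precisely. We should remove roughly 100 to 200 ms around each blink, screen pupil size for partial closures, and recompute both measures in short, saccade-free windows. A persisting sample-to-sample difference would then support poorer precision in the patients.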